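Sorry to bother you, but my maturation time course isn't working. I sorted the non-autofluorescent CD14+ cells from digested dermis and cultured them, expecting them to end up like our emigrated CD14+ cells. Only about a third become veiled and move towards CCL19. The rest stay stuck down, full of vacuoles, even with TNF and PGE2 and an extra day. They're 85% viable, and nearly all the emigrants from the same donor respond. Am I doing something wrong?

I doubt your culture is at fault. In healthy human dermis, your gate most likely contains both CD1c-positive dendritic cells, which mature and crawl out, and CD1c-negative monocyte-derived macrophages, which express little CCR7 and stay behind. Low autofluorescence doesn't exclude those macrophages, so you'd be comparing a mixture with just one of its components. Good viability and no improvement with extra stimulus or time both fit that.

These are the explanations I'd consider, in order.

1. The gate is mixed. Split it by CD1c, and record CD88, CD163, CD64 and side scatter. I'd expect the responders to be CD1c-positive and the vacuolated cells CD1c-negative. Culture each fraction beside the unsplit population. If the response separates, sort CD14+CD1c+ cells from both digests and emigrants, or subset differences will look like maturation. Set each gate with a fluorescence-minus-one control and include dim positives, since CD1c falls slightly in culture.

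2. The cells lack signals that emigrants receive in the tissue. Try 25 to 50% filtered explant-conditioned medium, or GM-CSF at about 50 ng/ml, in low-attachment wells. A rise in the absolute number of responders would support this, although GM-CSF can itself drive differentiation.

3. Digestion or sorting has impaired them. This is less likely, but you can check by putting emigrants through the same enzymes and sorter. If they stop responding, shorten the digest and use a 100 µm nozzle at low pressure.

The split sort is the most informative, so do that first. Use 10,000 to 20,000 cells per well if the scarce double positives allow, with your existing TNF and PGE2, and read CCR7, CD80, CD83 and CD86 at 0, 24 and 48 hours. Surface CD83 can stay negative even when these cells mature. Test migration through 5 µm transwells towards about 100 ng/ml CCL19 for three hours, with a medium-only control. Lift the stuck cells with cold EDTA so that they're counted too, and stain CCR7 at 37°C for a better signal.

The CD1c split may not hold everywhere, so check that your CD1c-negative cells stay negative in culture, are scarce among emigrants and remain in the dermis after migration. If no marker separates the responders, collect emigrants at successive times and compare them with cells digested from the remaining dermis. Keep the results you already have, because a reproducible split in this gate is a finding in itself.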